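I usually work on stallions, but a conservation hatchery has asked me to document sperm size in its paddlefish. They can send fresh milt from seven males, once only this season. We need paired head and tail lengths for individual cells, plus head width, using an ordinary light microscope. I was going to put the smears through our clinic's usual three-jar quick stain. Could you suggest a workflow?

Have Spermac ready before the shipment arrives, and reserve some milt for an unstained comparison. In Russian sturgeon, a relative of paddlefish, Diff-Quik makes heads swell despite fixation. Shortening the dips avoids that but leaves hardly any tail to follow, and plain eosin is no remedy. Spermac makes both parts measurable in that species. The evidence is slim even there, so treat it as a candidate for yours.

Start with two or three smears. After 5 minutes in the supplied fixative, they need 15 minutes of air-drying at 37 °C. Follow with solutions A, B and C, 1 minute per jar, rinsing under tap water after every jar. Photograph the dried slides at 1000×.

Now compare head length and width with unstained cells from the same male, or with paddlefish electron microscopy values. This check matters most, because a crisp head can still be swollen. If sizes agree and tail ends are visible, measure about 30 cells per fish. If altering the time fixes one feature and spoils the other, try another stain.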